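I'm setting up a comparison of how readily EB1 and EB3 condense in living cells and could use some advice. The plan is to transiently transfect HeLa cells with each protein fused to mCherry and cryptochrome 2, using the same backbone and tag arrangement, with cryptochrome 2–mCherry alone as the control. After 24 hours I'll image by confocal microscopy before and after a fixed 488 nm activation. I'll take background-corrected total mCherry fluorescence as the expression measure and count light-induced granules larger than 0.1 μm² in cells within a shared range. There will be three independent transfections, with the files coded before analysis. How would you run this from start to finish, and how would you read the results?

Run it as planned. If one fusion consistently forms more light-induced granules at matched fluorescence, and exceeds the control, it condenses more readily in this assay.

Seed cells in glass-bottomed dishes, transfect all three constructs in parallel, and keep them dark. At 24 hours, image at 37°C, finding cells with 561 nm light to avoid activating cryptochrome 2. Take a baseline stack, apply the fixed activation, and image at set intervals for several minutes. Keep settings identical and avoid saturated pixels. Roughly 20–30 healthy interphase cells per construct per transfection is a reasonable target.

On the coded files, measure expression before activation and select cells within the shared range. Apply one segmentation rule with your 0.1 μm² cutoff, and subtract each cell's baseline count from its count at a preselected time. Plot induced granules against expression, then estimate the difference between constructs within each transfection, treating the three transfections as your replicates.

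The more readily condensing protein should start forming granules at lower expression and give more across the shared range. Overlapping curves above the control mean that both promote condensation with no detectable difference. A curve matching the control means that the protein adds nothing detectable to cryptochrome's own clustering.

This reading relies on mCherry tracking intact fusion protein, so could degradation mislead you? One fusion would have to be cleaved much more than the other and leave a large pool of fluorescent fragments. Ordinary turnover largely removes the signal along with the protein, which matching on fluorescence already accommodates. EB1 and EB3 are similarly sized relatives that generally tolerate fluorescent tags well, and here they share the tag arrangement, host cells and expression time. There is little reason to expect such lopsided cleavage, so mCherry is a suitable expression measure for ranking them.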